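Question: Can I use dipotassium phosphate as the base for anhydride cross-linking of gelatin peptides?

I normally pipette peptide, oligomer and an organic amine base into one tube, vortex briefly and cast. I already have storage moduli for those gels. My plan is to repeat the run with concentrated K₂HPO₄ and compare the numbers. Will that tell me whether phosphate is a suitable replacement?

Best answer: You would probably reject phosphate for a weakness caused by your mixing order. Concentrated K₂HPO₄ forms a precipitate on meeting the peptide, and any oligomer present starts cross-linking that uneven mixture. The precipitate does redissolve, so mix just the peptide and the full phosphate dose thoroughly for at least 30 s, until completely clear. Only then add oligomer, vortex for 5 s and cast. Avoid adding phosphate last, as the solid would have to dissolve mid-reaction. The evidence covers few conditions, so check that your premix clears and keep your organic-base controls.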